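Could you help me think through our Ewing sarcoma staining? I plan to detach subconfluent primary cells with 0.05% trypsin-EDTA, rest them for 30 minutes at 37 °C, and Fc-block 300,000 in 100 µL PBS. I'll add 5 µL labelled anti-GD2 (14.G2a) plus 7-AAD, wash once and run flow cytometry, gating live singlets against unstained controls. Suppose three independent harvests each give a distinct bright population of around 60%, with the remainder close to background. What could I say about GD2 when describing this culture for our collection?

Surface staining of this kind was developed on blood cells, which need no detachment and mostly have little autofluorescence. Your cells need trypsin, but GD2 is a glycolipid whose carbohydrate epitope trypsin does not cleave, so detachment is unlikely to have created the negative fraction.

Unstained controls account for the autofluorescence of cultured cells but not for nonspecific antibody binding. With Fc blocking and dead cells excluded, however, residual binding after one wash should give a modest general shift. It would hardly produce a distinct bright 60% while other cells in the same tube stay near background.

Primary cultures can also contain stromal cells, some of which carry GD2. That would matter for a claim about the patient's tumour cells, but does not undermine a description of the culture itself.

You can describe it as heterogeneously positive for surface GD2, with about 60% of viable single cells staining brightly with 14.G2a and the remainder negative or low, across three independent harvests. Record the passage, medium, confluence and detachment method, since the proportion may change with further culture.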